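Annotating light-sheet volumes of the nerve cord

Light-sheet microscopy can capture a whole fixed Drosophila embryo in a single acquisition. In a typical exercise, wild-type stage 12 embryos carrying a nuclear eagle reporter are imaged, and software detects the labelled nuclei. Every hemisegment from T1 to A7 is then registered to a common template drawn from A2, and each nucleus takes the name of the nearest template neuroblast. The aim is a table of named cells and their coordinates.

An abdominal template cannot name thoracic cells correctly. It holds four Eagle-positive precursors, including the NB6-4 glioblast, whereas the thorax has five. The extra cell, provisionally NB3-4, lies at the template's NB3-3 position and so receives that name.

Include Msh and Engrailed channels, and allow five thoracic detections. Among the Engrailed-negative, reporter-positive neuroblasts, label the one lacking Msh as NB3-3. In the thorax it lies immediately lateral to Msh-positive NB3-4. Because evidence for the fifth cell is limited, annotate some volumes manually to learn how often it is detectable.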